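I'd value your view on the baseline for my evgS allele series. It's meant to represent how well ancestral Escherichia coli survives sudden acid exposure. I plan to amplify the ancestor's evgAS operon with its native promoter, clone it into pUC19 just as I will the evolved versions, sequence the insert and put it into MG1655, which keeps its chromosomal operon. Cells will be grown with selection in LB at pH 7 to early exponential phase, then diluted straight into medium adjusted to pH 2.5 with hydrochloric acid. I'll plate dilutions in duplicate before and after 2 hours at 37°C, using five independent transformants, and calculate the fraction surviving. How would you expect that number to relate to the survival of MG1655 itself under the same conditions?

Your insert will have the ancestral sequence, but its dosage will be far from ancestral. At 37°C, pUC19 runs at hundreds of copies per cell, and with the native promoter each copy can supply both EvgS and EvgA. The chromosomal operon adds little by comparison.

That matters because excess EvgA can activate its targets without the usual signal. It drives ydeO and the safA branch, leading through GadE to glutamate-dependent acid resistance. Early exponential MG1655 at pH 7 has this system largely off and is very sensitive to pH 2.5, so even partial induction could raise survival greatly. The extra unstimulated EvgS might restrain EvgA through phosphatase activity, but it would have to keep a vastly enlarged pool almost entirely inactive. I would not count on that, especially as EvgA stimulates its own promoter.

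Plasmid burden and antibiotic selection could also change survival by slowing growth. I would expect this to be smaller than the effect of directly inducing acid resistance, and an empty vector would reveal it. Your five transformants will share both effects, so their agreement would not validate the baseline.

I therefore expect your baseline strain to survive substantially better than MG1655 itself, possibly by orders of magnitude, though the size needs measuring. This assumes the challenge medium supplies glutamate, as acidified LB does; without it, the gap could be smaller. The number would describe evgAS overexpression, and cloning the evolved alleles identically will not cancel the problem, because a pathway already near its ceiling can hide their differences. Run plasmid-free MG1655 and empty pUC19 alongside the construct first. For the allele series, replace evgS at its chromosomal locus, or use a single-copy vector in an evgAS deletion, and confirm that the ancestral version matches MG1655.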